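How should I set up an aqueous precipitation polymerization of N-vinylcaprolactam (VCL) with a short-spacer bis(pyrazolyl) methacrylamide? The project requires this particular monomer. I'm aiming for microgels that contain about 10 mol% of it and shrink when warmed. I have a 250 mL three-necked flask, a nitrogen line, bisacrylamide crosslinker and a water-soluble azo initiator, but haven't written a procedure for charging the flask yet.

Best answer: You're asking two monomers of quite different reactivity to end up in one particle. Given an equal start, the more eager one dominates the first chains, and their character can keep the other from ever catching up.

Yours is the methacrylamide, whose pyrazoles, held near the backbone, probably make those chains too hydrophobic for VCL. Charge everything together and you can expect around twice the intended comonomer content, with enrichment worse for two pyrazoles than for one. At a 15 mol% feed, this family can exclude VCL altogether, leaving handsome spheres with no shell and no thermal response.

So give VCL a head start. Initiate it with the crosslinker under nitrogen, and add the comonomer about three minutes later. This reduces enrichment without removing it, so treat your first run as a calibration. Dialyze, dry and weigh a sample, and run proton NMR in deuterated chloroform with a known amount of benzyl benzoate. An unobstructed pyrazole peak above 6 ppm gives the comonomer content, and the remaining mass is approximately VCL. If you overshoot 10 mol%, adjust the delay or cut the feed. Finally, image the particles, since addition mode can affect shape, and compare their sizes at 20 and 50 °C.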